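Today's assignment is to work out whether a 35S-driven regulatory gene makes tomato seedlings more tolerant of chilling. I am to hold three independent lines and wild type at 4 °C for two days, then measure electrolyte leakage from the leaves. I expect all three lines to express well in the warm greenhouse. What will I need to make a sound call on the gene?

Above all, I must measure the transcript in chilled leaves alongside warm controls. Salt can deplete a 35S transcript in Arabidopsis, probably hiding protection, so I should check whether chilling does so in tomato.

I will sample three biological replicates per line and condition when I measure leakage. With cold-stable references, ΔCt is transgene Ct minus mean reference Ct, and retention is 2^−(cold ΔCt − warm ΔCt). A fall across lines beyond replicate noise would leave unchanged leakage inconclusive. I will call the gene ineffective only if its transcript survives the chilling.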